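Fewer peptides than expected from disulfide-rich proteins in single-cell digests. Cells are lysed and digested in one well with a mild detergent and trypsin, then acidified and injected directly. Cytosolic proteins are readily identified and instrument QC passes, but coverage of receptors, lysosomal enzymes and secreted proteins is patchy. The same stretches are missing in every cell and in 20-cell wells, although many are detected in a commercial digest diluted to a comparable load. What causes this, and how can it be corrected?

The likeliest cause is intact disulfide bonds, since the workflow has no reduction step. Disulfide-rich domains resist trypsin, and peptides that remain linked are missed by ordinary searches. Commercial digests are normally reduced and alkylated, which explains their better coverage.

To confirm this, map the missing stretches onto UniProt disulfide annotations. Check the search settings too, because fixed carbamidomethylation will exclude even free cysteine peptides from unalkylated samples. Removing it may recover some of these, but not the linked ones.

For the next preparation, add about 1 mM fresh DTT to the digestion mix at pH 8 to 8.5 and skip alkylation. DTT keeps cysteines reduced during digestion, and your acid step then suppresses reoxidation, so no extra addition or clean-up is needed. Acidify promptly to about pH 2, keep the plate cold and search with unmodified cysteine. Including Lys-C also helps reduce missed cleavages.

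DTT alone may not work in every setup, so first compare 0, 0.5, 1 and 2 mM on size-matched cells with match-between-runs off. Choose the lowest concentration at which cysteine peptides plateau without lowering total identifications, and check that they hold up along the queue.

If recovery stays poor or the thiols reoxidize, try about 1 mM neutralized TCEP and 5 mM chloroacetamide in the lysis buffer instead. Heat for 15 to 30 minutes at 60 to 70 °C with evaporation controlled, cool, and add trypsin, or test both reagents directly in the trypsin mix if a single addition is essential. Search these with fixed carbamidomethylation, and use a trap column if the added reagents disturb the chromatography.

Gaps that persist, particularly those shared with the commercial digest, probably reflect glycosylation or unsuitable tryptic peptide lengths. PNGase F can recover N-glycosylated stretches, provided the search allows asparagine deamidation, and is best tried on pooled material.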